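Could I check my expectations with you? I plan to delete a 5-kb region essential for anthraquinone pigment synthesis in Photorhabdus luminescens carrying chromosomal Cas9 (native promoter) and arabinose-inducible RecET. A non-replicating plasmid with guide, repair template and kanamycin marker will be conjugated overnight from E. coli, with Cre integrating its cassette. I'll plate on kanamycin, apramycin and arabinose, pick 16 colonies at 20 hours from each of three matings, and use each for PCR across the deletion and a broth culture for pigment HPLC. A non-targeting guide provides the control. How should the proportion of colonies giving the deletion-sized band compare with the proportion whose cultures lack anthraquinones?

My first thought is that the two proportions should match, since the deletion abolishes pigment synthesis. But that assumes each colony has one genotype. In efficient E. coli editing systems, this holds because recombinase is induced beforehand and Cas9 rapidly kills unedited cells.

Here, RecET is induced only on the selection plate, and Cas9 relies on its native promoter in a foreign host. Kanamycin selects for cassette integration, which doesn't require deletion. Unless cutting is very efficient, a founder can divide before editing, leaving a mixed colony at 20 hours. I think that is likely, and the non-targeting control wouldn't reveal it.

The assays treat mixtures very differently. PCR strongly favours the product that is 5 kb shorter, so even a small edited minority can give a clean deletion band. Meanwhile, the unedited cells make pigment in broth, and roughly a few percent of normal output could be detectable by HPLC. Continued editing may narrow the gap, but it would have to be nearly complete to close it.

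I also wonder about poorly pigmented Photorhabdus phase variants, which would push the other way. They should be uncommon in short cultures from a primary-form stock, and would appear in the control too.

So I expect the proportion with a deletion band to exceed the proportion lacking anthraquinones, possibly by a lot, with many PCR-positive cultures showing reduced pigment. I would restreak on selective arabinose plates, then require both a deletion junction and a negative short PCR inside the deleted region before HPLC. For those purified clones, genotype and pigment should agree.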